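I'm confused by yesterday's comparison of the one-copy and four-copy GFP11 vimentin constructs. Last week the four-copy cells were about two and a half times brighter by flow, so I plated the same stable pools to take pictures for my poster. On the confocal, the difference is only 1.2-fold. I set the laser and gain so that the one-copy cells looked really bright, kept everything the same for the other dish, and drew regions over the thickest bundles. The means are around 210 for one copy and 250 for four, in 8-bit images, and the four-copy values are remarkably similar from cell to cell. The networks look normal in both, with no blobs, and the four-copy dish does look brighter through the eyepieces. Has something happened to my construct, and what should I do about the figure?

Your construct is probably fine, and the four-copy images are saturated. Eight-bit pixels stop at 255, so a mean of 250 with little variation indicates clipping. A 2.5-fold increase over 210 would need about 525. Confirm by checking the histogram for a pileup at 255.

Clipped values can't be recovered, so retake the images. Use the range indicator to set laser and gain on the brightest four-copy cells, with peaks around 75% of maximum, preferably at 12 or 16 bits. Image both dishes with those settings and measure background-subtracted whole-cell intensity, which compares better with flow than selected bundles do.

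For the poster, use the same display range for both panels and put the flow data alongside. If the one-copy network is hard to see, add a labeled, brightened inset.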